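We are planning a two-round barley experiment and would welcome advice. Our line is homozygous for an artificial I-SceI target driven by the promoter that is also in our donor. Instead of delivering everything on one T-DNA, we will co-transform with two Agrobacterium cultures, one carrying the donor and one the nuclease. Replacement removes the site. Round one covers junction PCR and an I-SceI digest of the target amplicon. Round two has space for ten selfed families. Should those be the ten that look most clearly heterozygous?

No. With this target and donor in barley, a half-digested amplicon plus a correct junction usually leads to no inherited targeting. The junction may never reach the offspring, or it may belong to recombined donor integrated elsewhere. That second outcome needs no nuclease, so even your donor-only plants can look convincing.

Map your primers against both T-DNAs, and run a starting-line digest that goes to completion. Then pick junction-positive plants whose amplicon largely or entirely survives digestion. If that resistance comes from early cutting rather than unusually strong nuclease activity, ranking by nuclease expression would miss good plants, so rank by the digest itself. If you can live with a defective join, you may include resistant plants with oversized junction bands, some of which can be real replacements.

In round two, expect some failures. Test about twelve seedlings per family for absence of the original allele, and confirm that their target product is entirely donor-derived. Follow with blotting and long-range PCR on both sides, as one good junction does not certify the other.

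Fill your ten places with resistant candidates, and use half-cut plants only for leftover space.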